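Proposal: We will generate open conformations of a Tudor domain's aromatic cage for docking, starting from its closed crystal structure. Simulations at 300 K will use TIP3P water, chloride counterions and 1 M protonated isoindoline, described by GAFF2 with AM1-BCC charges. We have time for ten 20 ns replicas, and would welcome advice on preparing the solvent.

Review: Many readers will call 20 ns too short, but ten such replicas can sample the side-chain movements that open a cage. My concern is that you rely on a partly greasy molecule at a single high concentration. Such molecules can gather together, leaving much less available than was added. In cell culture, a plant extract can damage membranes at low doses yet look harmless at high ones, possibly because its harmful constituents precipitate.

Your equivalent loss would be probes tied up with one another. The cage would meet too few free rings, and you could miss the open states needed for docking.

Positive charge does not prevent this. With your parameters, protonated isoindoline π-stacks enough to spoil even mixing. Run an uncorrected pilot, looking for persistent stacks and a strong ring-centre radial distribution peak at 3.5–6 Å. On finding them, hold an uncharged dummy atom at each aromatic ring centre. Give dummy pairs a Lennard-Jones potential with Rmin = 12 Å and ε = 0.0001 kcal/mol, and zero their terms with all other atom types. Confirm that the peak disappears, and discard each replica's first 10 ns.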